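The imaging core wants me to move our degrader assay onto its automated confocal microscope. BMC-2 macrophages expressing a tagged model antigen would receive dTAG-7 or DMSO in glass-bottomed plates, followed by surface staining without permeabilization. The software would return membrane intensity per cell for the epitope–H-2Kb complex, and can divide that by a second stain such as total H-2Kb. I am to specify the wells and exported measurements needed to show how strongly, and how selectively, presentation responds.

A ratio image is tempting because it evens out differences in membrane brightness. But a microscope sees the same surface molecules as a cytometer, and dTAG-7 raises total H-2Kb in these antigen-expressing cells. That channel carries part of the response. Dividing by it would reduce my induction by its own fold increase, and treating it as a negative control would make a selective effect look general.

I'll therefore hold exposure and laser settings constant and export plain intensities. The complex, H-2Kb and H-2Db get separate wells, repeated for tagged-antigen, untagged-antigen and parental cells. I'll compare 1 µM dTAG-7 with 0.1% DMSO at several times, making sure to catch the peak near two hours.

Stained parental wells supply the background to subtract from the complex signal. The degrader-dependent percentage is then 100 × (1 − DMSO/dTAG-7). Selectivity will rest on flat parental totals, flat H-2Db and no response from the untagged antigen. I'll ask the core to switch off the ratio and deliver H-2Kb as a separate output.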